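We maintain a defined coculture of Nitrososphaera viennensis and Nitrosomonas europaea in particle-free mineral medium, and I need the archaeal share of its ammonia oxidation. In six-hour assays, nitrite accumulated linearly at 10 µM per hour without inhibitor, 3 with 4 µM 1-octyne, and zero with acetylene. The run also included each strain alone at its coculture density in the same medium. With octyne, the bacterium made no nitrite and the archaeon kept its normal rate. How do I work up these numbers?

Ordinary subtraction is appropriate here. Octyne overstates the archaeal contribution when some bacteria continue oxidizing ammonia, which can happen in sediment incubations. Your only bacterial strain stopped completely at the same dose and density in the same medium, while the archaeon was unaffected. Both assumptions behind the subtraction are therefore met.

1. Use the nitrite slopes as your rates, since neither organism converts nitrite to nitrate. Their linearity means that no growth correction is needed over these six hours.

2. Subtract the acetylene background, which is zero.

3. Assign the octyne rate, 3 µM per hour, to the archaeon.

4. Assign the difference, 10 − 3 = 7 µM per hour, to the bacterium.

5. Divide each by the uninhibited rate to get 30% archaeal and 70% bacterial activity, and propagate the errors of the slopes.

Report those shares for the ammonium concentration and temperature you used, and show the single-strain results beside them. You have no need to model residual bacterial activity.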